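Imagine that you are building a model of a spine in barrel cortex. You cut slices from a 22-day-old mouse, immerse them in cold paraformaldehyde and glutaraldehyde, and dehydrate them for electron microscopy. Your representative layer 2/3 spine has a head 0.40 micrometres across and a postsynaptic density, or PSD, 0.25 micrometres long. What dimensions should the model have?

Most of us would look up a tissue shrinkage factor and enlarge everything. After all, big heads carry big PSDs. But things that correlate need not shrink together. After this treatment, a head can be nearly a fifth narrower than in high-pressure-frozen tissue, with a PSD that has not changed. Stretch both enough to restore the head, and your synapse gains about fifty percent in area.

So treat them individually. Multiply the diameter by 1.22, giving 0.49 micrometres and 1.81 times the volume. Keep the PSD at 0.25, and do not stretch the neck.

Those are only starting values. Labs get differing results, and perfused adult brain may behave differently, so check your preparation. Rapidly high-pressure freeze and freeze-substitute half of each animal's slices, and fix the rest. Measure some 300 random profiles each way, in matching layer, resin and orientation. Find the head-area multiplier giving the lowest χ², and take its square root for diameters. Examine PSD lengths separately. Finally, see whether the histograms coincide from end to end, and whether correction changes your model's answer.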